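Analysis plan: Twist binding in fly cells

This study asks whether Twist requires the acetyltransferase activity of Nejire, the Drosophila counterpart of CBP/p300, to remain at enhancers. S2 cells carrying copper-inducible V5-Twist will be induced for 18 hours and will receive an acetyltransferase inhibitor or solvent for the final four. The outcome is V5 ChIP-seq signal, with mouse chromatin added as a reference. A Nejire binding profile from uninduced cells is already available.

A conventional analysis would compare cultures given identical copper concentrations, but it would confound binding with the supply of Twist. Drugs that act on transcription can alter transgene output, and brief CBP/p300 loss can raise it in a doxycycline system. Below saturation, signal approximates abundance multiplied by binding per molecule, so a doubling of Twist could conceal a halving of binding. Reference chromatin corrects for recovery and sequencing depth and leaves this error intact. The evidence for increased expression is narrow and comes from mammalian cells, so we will measure the response of our own promoter.

**Calibration.** Before any sequencing, nuclear V5-Twist will be quantified in both arms on the full 18-hour schedule, using immunoblots within their linear range. If levels agree, one copper dose will serve. Otherwise, we will run a copper series with inhibitor present and select the concentration that reproduces the solvent level, ideally near physiological expression. We will not substitute division by band intensity, because binding may saturate or be cooperative.

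**Sample acceptance.** Each ChIP batch must show matched nuclear Twist and reduced H3K27 acetylation in the inhibitor arm. Batches failing either check will be repeated, however well their replicates agree.

**Primary comparison.** Inhibitor-to-solvent signal ratios will be estimated separately at sites rich and poor in Nejire before induction. Peak number will not be an endpoint, since dispersed binding can increase it.

**Corroboration.** Nejire will also be depleted by an independent route, with Twist abundance checked and copper recalibrated as needed.

**Interpretation.** Reduced signal at Nejire-rich sites with matched protein will support dependence. Preserved signal with matched protein and verified inhibition will indicate that catalysis is largely unnecessary for retention over four hours. Preserved signal with excess Twist will be treated as inconclusive.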